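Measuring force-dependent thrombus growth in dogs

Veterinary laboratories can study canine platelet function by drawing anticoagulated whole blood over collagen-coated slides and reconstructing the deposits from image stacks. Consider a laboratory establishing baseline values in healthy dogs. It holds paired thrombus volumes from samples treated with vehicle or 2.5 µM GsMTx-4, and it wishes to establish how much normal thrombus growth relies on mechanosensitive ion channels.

The essential comparison is between two samples in which P2X1 has been fully blocked. At 2.5 µM, GsMTx-4 diminishes calcium responses through this ATP-gated channel by approximately 40%. Ectonucleotidases preserve P2X1 function in whole blood, where it supports thrombus growth, so inhibition relative to vehicle may exaggerate the mechanosensitive contribution. Effect sizes and doses should be verified for the species in use.

1. **Validate the block.** Prepare Fura-2-loaded washed platelets with external calcium and 0.32 U/mL apyrase to prevent desensitisation. Establish that 10 µM α,β-methylene ATP raises calcium and that 1 µM NF449 abolishes the rise. Test the working GsMTx-4 dose in the same way.

2. **Prepare four aliquots per dog.** Use vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N) and both compounds (NG), with equal solvent. Thirty seconds of exposure to GsMTx-4 before perfusion is sufficient to see an effect.

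3. **Measure volumes and compare NG with N.** For each animal, 100 × (1 − NG/N) gives the percentage inhibited during P2X1 blockade, and 100 × (N − NG)/C expresses that loss against untreated volume. Report both with their denominators. Their departure from the two-sample estimate does not purely measure off-target action, since pathways can overlap and NF449 leaves less thrombus to inhibit.

4. **Inspect the controls.** An NG below N indicates action beyond P2X1. If N equals C, investigate receptor desensitisation or antagonist failure, especially in recalcified citrated blood, which may behave differently from blood collected into PPACK.

5. **Test shear dependence.** GsMTx-4 should spare collagen-induced aggregation in stirred suspensions.

Record the baseline as the P2X1-independent, GsMTx-4-sensitive component. Piezo1 is the foremost candidate for the channel involved, but that assignment needs genetic support.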